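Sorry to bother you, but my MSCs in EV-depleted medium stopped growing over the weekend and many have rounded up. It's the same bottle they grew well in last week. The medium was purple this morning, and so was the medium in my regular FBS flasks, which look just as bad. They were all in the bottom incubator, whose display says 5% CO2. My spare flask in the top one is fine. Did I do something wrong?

It's very unlikely to be anything you did. The bottom incubator has probably lost CO2, whatever its display says. Purple medium is too alkaline, and both media changing while your spare stays healthy points to that incubator.

Move the flasks to the top one and replace their medium with fresh, warm medium, ideally equilibrated there for 30 minutes. Warn anyone sharing the bottom incubator, and ask your lab manager to check its gas supply and sensor with an independent CO2 analyser. Without one, leave a dish of cell-free medium in each overnight and compare colours.

The cells may spread again within two days, but I'd expand your spare or thaw a vial for experiments. Discard the weekend's conditioned medium, since stressed and dying cells will have contaminated it with debris.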